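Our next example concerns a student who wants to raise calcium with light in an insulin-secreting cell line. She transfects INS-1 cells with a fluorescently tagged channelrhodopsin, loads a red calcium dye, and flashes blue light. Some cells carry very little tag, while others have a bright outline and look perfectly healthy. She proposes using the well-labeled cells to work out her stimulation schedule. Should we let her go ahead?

A hasty verdict that bright β-cells respond poorly would cost her useful cells. That concern belongs to light-activated STIM1 fragments, which must open the cell's own Orai channels. With those tools, higher expression can give smaller calcium responses unless the matching channel is supplied too. But look at what she transfected. Channelrhodopsin is itself a channel, and it raises calcium here mainly by depolarizing the membrane. There is no balance between actuator and Orai to upset. She should take the healthy, well-labeled cells, record a baseline, and compare schedules using (F − F0)/F0.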